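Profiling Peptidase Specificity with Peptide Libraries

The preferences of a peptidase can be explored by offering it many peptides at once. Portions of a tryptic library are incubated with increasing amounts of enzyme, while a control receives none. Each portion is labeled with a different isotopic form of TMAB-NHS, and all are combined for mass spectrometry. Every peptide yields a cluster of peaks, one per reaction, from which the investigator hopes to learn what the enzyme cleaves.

Exclude all peptides containing Cys, Tyr or His from quantification by default, and search the data for their labeling side products. Reagent impurities can iodinate Tyr and His and cyanylate Cys to a different extent with each tag. If f denotes the fraction consumed in this way,

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Reading every decrease as proteolysis is therefore unsafe. A hypothetical 30% loss in the enzyme channel turns an untouched peptide into an apparent weak substrate. Loss in the control conceals cleavage or suggests a product. Neither hydroxylamine nor normalization solves the problem.

Begin with a search specifying TMAB at N-termini and Lys and allowing nontryptic C-termini. Include variable Met oxidation, monoiodination (+125.897 Da) and diiodination (+251.793 Da) of Tyr and His, and cyanylation of Cys (+24.995 Da). A valid assignment has as many tags as free amines, a charge suited to its sequence, and mostly b or y ions among its major fragments.

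Next, apply the exclusion by sequence alone. The correctly tagged, otherwise unmodified peptide is the species that loses signal, so it must be discarded even if no altered counterpart is found. About half of a typical library may be sacrificed.

Score the remainder as 1 − enzyme intensity / control intensity. Working thresholds at the highest dose are 60% or more for good substrates and 20–60% for weak ones, with a consistent dose response required. Examine increasing peaks separately as products.

Finally, rotate tags between replicates to expose changes that follow a reagent. Because the problem has not been shown for every batch, also label identical untreated aliquots with each tag and compare ratio scatter in the excluded and retained classes. Equal channels and negligible side products together permit a relaxed filter. Otherwise, preferences for the three residues remain untested and require synthetic substrates, label-free measurement or different labeling chemistry.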